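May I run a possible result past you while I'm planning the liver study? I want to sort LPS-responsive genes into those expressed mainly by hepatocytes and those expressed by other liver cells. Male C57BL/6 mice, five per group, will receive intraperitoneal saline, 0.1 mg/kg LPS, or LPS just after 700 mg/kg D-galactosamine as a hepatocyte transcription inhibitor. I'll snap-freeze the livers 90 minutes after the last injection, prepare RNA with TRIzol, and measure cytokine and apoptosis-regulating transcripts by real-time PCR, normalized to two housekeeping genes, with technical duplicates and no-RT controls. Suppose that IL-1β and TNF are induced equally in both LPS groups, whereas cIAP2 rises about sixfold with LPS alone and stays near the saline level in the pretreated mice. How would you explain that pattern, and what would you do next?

D-galactosamine is metabolised mainly by hepatocytes, where it traps uridine nucleotides and starves RNA synthesis of UTP. Kupffer cells and other non-parenchymal cells are largely spared. In whole-liver RNA, induction arising in hepatocytes should therefore disappear, while induction elsewhere should persist.

One concern is that cIAP2 could be low because hepatocytes are dying, since this combination causes TNF-driven liver failure. However, substantial apoptosis takes roughly five to six hours, and erasing a sixfold induction at 90 minutes would require extensive cell loss. A weaker upstream stimulus is also unlikely, given the preserved TNF and IL-1β responses.

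Another concern is that UTP depletion takes time, so very early hepatocyte transcripts might escape and be assigned to other cells. The nearly complete loss of cIAP2 induction shows that the block arrived soon enough for that gene, and TNF and IL-1β are characteristic macrophage products. Escape matters mainly for other rapidly induced genes showing partial suppression.

The pattern is best explained by TNF and IL-1β induction in non-parenchymal cells, chiefly Kupffer cells, and cIAP2 induction mainly in hepatocytes, probably through cytokine-driven NF-κB activation. This locates the induced transcripts, rather than their baseline expression. The next step is to confirm the assignment by in situ hybridisation with cell markers, or by PCR on separated hepatocyte and non-parenchymal fractions at 90 minutes, adding a galactosamine-only group. TNF or IL-1 blockade would then test whether those cytokines drive the cIAP2 response.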